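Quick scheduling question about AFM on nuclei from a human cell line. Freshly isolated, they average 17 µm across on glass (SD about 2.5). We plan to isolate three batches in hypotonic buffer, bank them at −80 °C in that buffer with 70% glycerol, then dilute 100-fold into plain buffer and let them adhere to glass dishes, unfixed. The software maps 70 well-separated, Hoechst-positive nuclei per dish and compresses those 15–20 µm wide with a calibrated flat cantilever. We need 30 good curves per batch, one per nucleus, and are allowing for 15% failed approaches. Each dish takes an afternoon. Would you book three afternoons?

With a mean of 17 µm and an SD of 2.5, a roughly normal population puts about two thirds of its nuclei inside the 15–20 µm window. Seventy mapped nuclei then give 47 candidates and about 40 good curves. That is comfortable, but the diameter came from fresh nuclei. Will banked ones be the same size?

An isolated nucleus has no fixed volume. Its width on glass depends on chromatin swelling in the hypotonic buffer, the state of the lamina and how far it spreads. Seventy percent glycerol protects against ice, but also greatly lowers water activity and may compact the nuclei. Hundredfold dilution leaves only 0.7%, so residual viscosity is of little concern, and much of the shrinkage may reverse. Still, restoring the buffer does not guarantee that stored nuclei will swell and spread as before.

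How much change could the schedule absorb? Thirty good curves require about 36 candidates, or half of those mapped. If the mean falls to 15 µm with a similar spread, the expected yield is about 28 curves. At 14 µm it is about 20. A loss of little more than a tenth of the diameter therefore uses up the whole margin.

Nothing else in the plan protects against that. Selecting well-separated, Hoechst-positive objects deals with clumps and most debris, but shrunken nuclei would still take up places among the seventy. The 15% allowance covers failed approaches only after the size filter. Simply widening the window on the day would change the compression geometry being compared.

Before booking, put one aliquot through the full banking, dilution and adhesion procedure, and measure a couple of hundred nuclei on an ordinary fluorescence microscope. If about 60% or more fall within the window, book three afternoons. If fewer do, map enough nuclei to give about 42 eligible ones per batch, booking additional dishes if seventy is the software's limit. At one third eligible, that would mean two dishes per batch and six afternoons.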